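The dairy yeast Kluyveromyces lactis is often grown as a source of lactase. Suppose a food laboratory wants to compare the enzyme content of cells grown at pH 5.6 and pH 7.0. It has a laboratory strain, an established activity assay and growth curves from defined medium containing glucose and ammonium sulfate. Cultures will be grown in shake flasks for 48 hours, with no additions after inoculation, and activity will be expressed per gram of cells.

The comparison requires each culture to stay near its assigned pH while growing normally. Ammonium consumption makes ordinary medium strongly acidic. Concentrated buffer can resist this, but near neutrality even about 35 mM citrate-phosphate can cause a long lag. Complete replacement with urea raises pH and, in baker's yeast, can markedly slow growth. Combining the two nitrogen sources removes much of the drift, leaving little for a buffer to do.

1. For each liter, dissolve 2.5 g ammonium sulfate and 2.5 g urea. This pairing matters most.
2. Add 20 g glucose, any required supplement and 1.7 g yeast nitrogen base without amino acids or ammonium sulfate.
3. Add buffer from 1 M stocks. For pH 5.6, use 11.6 mL Na₂HPO₄ and 4.2 mL citric acid. For pH 7.0, use 16.5 mL and 1.8 mL, respectively. Although acidic cultures tolerate five times as much, keep both dilute when comparing pH values.
4. Bring to volume, measure the pH and adjust it with either stock.
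5. Filter-sterilize the medium, because autoclaving decomposes urea.
6. Run a pilot in the intended flasks alongside ordinary unbuffered medium. Compare lag, growth rate and final density, and measure supernatant pH at inoculation, midway and at harvest.
7. Expect a fall of a few tenths of a unit, reaching about half a unit near neutrality. Reduce the buffer if lag increases. If pH falls too far, a slightly higher starting value or a larger urea share may help, though neither is tested.
8. Grow the experimental cultures, report the measured pH with each activity, and recheck drift whenever stocks change.

Support for this recipe is limited to very few strains at 2% glucose, so other sugars or concentrations need their own pilot. Citrate binds metals, and this lactase depends on metal ions, so wash the cells and check that carryover does not affect the assay. Where tighter control is essential, use active titration.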